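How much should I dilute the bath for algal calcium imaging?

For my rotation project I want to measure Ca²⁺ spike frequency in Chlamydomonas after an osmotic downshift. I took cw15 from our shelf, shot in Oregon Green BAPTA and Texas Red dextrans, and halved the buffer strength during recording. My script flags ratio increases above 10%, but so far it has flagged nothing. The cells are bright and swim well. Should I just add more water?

Best answer: Change the strain before anything else. Your cw15 is wall-deficient, and such cells can remain flat even in nearly pure water, whereas you can expect half or more of walled wild-type cells to fire. Losing the wall sounds helpful for stretching the membrane, but it seems to make little difference to water entry, and contractile vacuoles manage the cell's volume. Wall-membrane contacts might aid sensing. That is unproven and the strain evidence is thin, so image both types side by side.

You do also need a stronger shock. Swap the bath quickly for deionized water plus 50 µM CaCl₂, filming at 3-5 frames per second.

Then fix the script, because these dyes give spikes of only several percent. Smooth green/red with a Savitzky-Golay filter (window 5, order 2), fit R₀ by asymmetric least squares, and flag R/R₀ above 1.03 for two or more consecutive frames. Run it on unshocked cells to gauge false alarms.

You can check the dye in cw15 with 120 mM NaCl, although a good salt response does not predict sensitivity to dilution.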